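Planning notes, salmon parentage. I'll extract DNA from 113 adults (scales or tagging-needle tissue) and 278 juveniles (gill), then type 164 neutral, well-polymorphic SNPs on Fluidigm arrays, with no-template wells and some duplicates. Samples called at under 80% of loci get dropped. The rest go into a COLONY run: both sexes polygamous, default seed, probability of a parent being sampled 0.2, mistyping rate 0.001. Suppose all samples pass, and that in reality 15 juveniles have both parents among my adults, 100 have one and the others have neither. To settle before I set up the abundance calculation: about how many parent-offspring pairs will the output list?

I'll start with what is there to find. The 15 juveniles with both parents sampled supply 30 pairs, and the 100 with one supply another 100. That makes 130 pairs among 115 juveniles, leaving 163 with no sampled parent.

Could the seed change what COLONY recovers? Its search is stochastic, so runs can differ when competing pedigrees have similar likelihoods. With 164 polymorphic SNPs, though, an unrelated adult should be the opposite homozygote to a juvenile at roughly 15–20 loci, against essentially none for a true parent. Even a parent's full sibling should usually conflict at several. A different seed might rearrange some weak half-sib groups, but I would expect it to move only a pair or two, whereas shifting abundance by 10% would take about a dozen.

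I also wonder about the settings. The true share of parental contributions sampled is 130 out of 556, or 0.23, so the prior of 0.2 is close. The mistyping rate could be optimistic for scale DNA, but even a true rate of 0.5% means less than one wrong genotype per fish on average, and most errors don't create a parent-offspring conflict. The remaining loci should easily outweigh an isolated mismatch.

I expect the output to list about 130 parent-offspring pairs, give or take a few. That is the count to carry into the abundance calculation, adding maternal and paternal assignments so that each juvenile with two sampled parents counts twice.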